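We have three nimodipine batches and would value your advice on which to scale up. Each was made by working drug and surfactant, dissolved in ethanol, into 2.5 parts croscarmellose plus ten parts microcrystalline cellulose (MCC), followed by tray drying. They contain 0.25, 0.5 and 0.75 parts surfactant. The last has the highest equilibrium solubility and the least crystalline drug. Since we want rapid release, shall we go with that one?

A powder can be highly soluble and mostly amorphous yet still give up its drug slowly. Your measurements therefore cannot pick the winner. All three batches were also dried with MCC, which can leave release either better or worse than simple blending. When it is worse, adding MCC last may yield about twice the early release, while raising surfactant may do little.

Remake the middle formulation, working the solution into the croscarmellose by itself. Give it a day at 40 °C, sieve to 0.3–0.85 mm, and then mix in the ten parts of dry MCC. Confirm that it flows adequately.

Test this beside your existing middle batch, cut to the same granule size, and a dry blend. Use equal doses in triplicate and rank them by the percentage dissolved at ten minutes. Take the best route forward, then set its surfactant level using that same readout.

Please keep both controls. The evidence for this sequence comes from one other drug, and results conflict between laboratories, so nimodipine may favour your original process.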